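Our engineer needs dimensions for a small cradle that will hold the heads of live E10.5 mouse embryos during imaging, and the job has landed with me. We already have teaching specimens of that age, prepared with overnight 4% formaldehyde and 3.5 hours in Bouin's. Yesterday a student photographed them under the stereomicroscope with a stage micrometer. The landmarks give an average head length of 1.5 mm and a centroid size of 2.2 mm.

If I pass those numbers along, the cradle will probably be too tight. The micrometer tells me how big the specimens are today, but Bouin's can take roughly a quarter off a young head's linear size. That happens in the vial, so it affects microscope photographs just as it would a CT scan.

My instinct would be to add 15%, which isn't nearly enough. I need to divide by the proportion remaining, and 0.735 is the starting value for this age and recipe. Centroid size becomes 2.2 / 0.735, or about 3.0 mm. If shrinkage is similar in all directions, head length becomes 1.5 / 0.735, or about 2.0 mm. Both are lengths, so cube roots don't enter into it. I'll send the originals and divisor too, with a warning that the fixed outline may be distorted.

The factor is thinly supported, and not every lab sees the same loss. Before anything is machined, I'll photograph our next litter submerged, fix it, repeat the photographs in matching poses, and use our own ratio of fixed to fresh mean centroid size.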